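Dear student,

Rapid susceptibility tests are meant to reveal whether an antibiotic kills bacteria. One uses a dye that penetrates damaged cells and silences their DNA signal. But ampicillin plus a dye enhancer can make resistant E. coli appear killed, possibly because survivable wall damage lets the dye in.

Chromosome binding assays have a related weakness. Removing the cofactors CBP and p300 can increase production of the introduced protein being tracked, and the surplus possibly masks weakened binding. Each treatment apparently alters a step on which its own measurement relies.

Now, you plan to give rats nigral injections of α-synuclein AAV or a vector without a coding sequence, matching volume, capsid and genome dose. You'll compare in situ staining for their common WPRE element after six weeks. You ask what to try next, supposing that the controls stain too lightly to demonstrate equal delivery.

Your measurement also has a middle step that your groups needn't share. Dye must enter, protein must be made, and your RNA must accumulate. Lacking a reading frame, it is probably held in nuclei or destroyed sooner, so you might repeat perfectly good surgery.

Expect light, dotted controls beside filled α-synuclein cells, despite the latter's toxicity. The binding assay is corrected by adjusting inducer until levels match, but don't copy that: extra null vector can still stain less, and can provoke gliosis. Instead, trace the region containing labeled cells through serial sections, counting those with isolated dots, and calculate its share of the nigra. Reserve some rats for vector DNA measurement before degeneration starts.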